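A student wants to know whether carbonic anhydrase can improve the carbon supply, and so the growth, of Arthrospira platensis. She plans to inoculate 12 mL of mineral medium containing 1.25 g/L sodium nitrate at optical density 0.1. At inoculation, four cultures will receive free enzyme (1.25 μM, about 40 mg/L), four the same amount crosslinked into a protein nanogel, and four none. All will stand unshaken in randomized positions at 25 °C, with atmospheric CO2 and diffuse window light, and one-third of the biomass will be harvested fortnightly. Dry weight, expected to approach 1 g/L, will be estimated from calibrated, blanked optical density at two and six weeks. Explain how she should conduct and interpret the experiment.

She should run the experiment as planned and compare each enzyme treatment with the untreated cultures. Reproducibly greater biomass would indicate that the enzyme improves growth under these conditions, consistent with better carbon supply.

She should keep vessels, liquid depth and starting pH identical, correct for evaporation, and resuspend the filaments before reading optical density or harvesting. Each treatment needs its matching blank, and dense samples should be diluted into the calibrated range. She should compare yields at two and six weeks, adding back harvested biomass, and report differences with confidence intervals using the four cultures as replicates.

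Could the added protein simply act as fertilizer? At roughly 16% nitrogen, it supplies about 6 mg/L, whereas the nitrate supplies about 206 mg/L. That is only 3% extra, and 1 g/L of biomass needs roughly 100 mg/L. Its carbon, roughly 20 mg/L, is likewise small beside the 500 mg/L or so in that biomass. Even complete digestion could not explain a substantial gain.

The enzyme speeds the interconversion of CO2 and bicarbonate, which can help alkaline medium absorb CO2 from air. A gain in both enzyme groups would fit that mechanism, while a nanogel advantage emerging by six weeks would suggest longer-lasting activity. No difference would mean that these preparations gave no detectable benefit at this dose, light level and carbon supply.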